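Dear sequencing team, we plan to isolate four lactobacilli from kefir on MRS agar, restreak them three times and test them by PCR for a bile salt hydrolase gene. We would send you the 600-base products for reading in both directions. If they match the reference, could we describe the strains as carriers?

Dear colleagues, our reads would come from your reaction, and a check made downstream of a test repeats its mistakes. Eye imaging offers an example: a polarization effect can make intact tissue look detached in every viewing plane, because all are built from the same signal.

If your PCR picked up a trace from other kefir organisms, we would return a perfect match and you would credit the wrong strain. In staphylococci, such traces can remain after five colony passages. For lactobacilli that is only a suspicion, but it is testable.

A repeatable, verified band would not justify "carriers". With just four isolates, send genomic DNA for whole-genome sequencing instead. A true carrier should show the gene in recognisable flanking sequence, at around chromosomal depth or higher.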